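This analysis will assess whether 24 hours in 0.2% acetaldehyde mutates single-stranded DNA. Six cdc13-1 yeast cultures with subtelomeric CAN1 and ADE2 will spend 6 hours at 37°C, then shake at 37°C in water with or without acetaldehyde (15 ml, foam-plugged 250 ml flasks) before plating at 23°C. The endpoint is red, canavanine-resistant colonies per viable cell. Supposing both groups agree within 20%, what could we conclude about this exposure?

The meaning of a match depends on how long the acetaldehyde stays with the cells. It boils at about 20°C, and although water retains it fairly well, you are shaking a shallow layer at 37°C under a plug designed to exchange gas. As a rough estimate, the headspace holds a tenth of the compound at equilibrium. That would be tolerable in a sealed flask, but foam lets the vapour escape continuously. Assuming gas exchange of around 5 to 20 ml per minute, the concentration would halve roughly every one and a half to six hours. Little would remain by the end, and the cumulative dose could be three to ten times lower than intended, easily enough to hide a modest mutagen. Control flasks in the same shaker could also absorb some vapour, though that should matter much less.

A null could also arise if the reporters never became single-stranded. However, six hours at 37°C normally gives extensive subtelomeric resection in cdc13-1, and holding that temperature keeps the telomeres uncapped, so I doubt this would explain it.

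Agreement within 20% would therefore show only that a declining pulse, starting at 0.2%, produced no detectable increase in CAN1 ADE2 double mutants, assuming you recovered enough of these rare colonies to compare. It would not show that 24 hours in 0.2% acetaldehyde fails to mutate single-stranded DNA, because the cells would not have received that exposure. Use gas-tight tubes with little headspace for both groups, add chilled acetaldehyde with cold tips, and seal immediately. Measure the starting and final concentrations in parallel tubes, for example with an aldehyde dehydrogenase assay, and check survival, since a sustained dose may kill more cells. With the dose confirmed, a null would be informative.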